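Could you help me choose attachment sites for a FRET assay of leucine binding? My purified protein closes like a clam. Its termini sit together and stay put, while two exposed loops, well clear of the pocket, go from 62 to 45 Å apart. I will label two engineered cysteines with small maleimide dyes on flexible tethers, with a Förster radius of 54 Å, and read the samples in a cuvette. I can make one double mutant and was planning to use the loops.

Use the loops. Displacement becomes a poor guide when the labels are whole fluorescent proteins, whose insertion may disturb folding or closure and whose restricted orientations can make stationary termini responsive. You are attaching small dyes on flexible tethers, which add little bulk and largely average out orientation. Distance is therefore the right criterion. With E = 1/[1 + (r/R0)^6], your separations predict a rise from about 0.30 to 0.75. Make the double mutant, label it, check that it still binds leucine, and titrate while recording both emission peaks.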